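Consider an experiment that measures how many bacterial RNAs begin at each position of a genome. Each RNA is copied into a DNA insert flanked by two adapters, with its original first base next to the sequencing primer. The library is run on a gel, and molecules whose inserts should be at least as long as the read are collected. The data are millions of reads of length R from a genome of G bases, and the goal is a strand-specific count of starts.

An insert of length L below R yields L genomic bases followed by R − L bases of adapter. Gel separation is imperfect, so such reads can approach half the total regardless of the cut. Only searching for adapter reveals the actual share.

End-to-end alignment fails once R − L exceeds a few bases. A locus with a fraction f of such inserts thus retains only 1 − f of its count. Because f varies among loci, no overall scaling repairs this.

The start position survives in the prefix. Hence, remove the adapter, record L and align, then shorten unplaced reads base by base from the 3′ end until they match exactly. Errors also terminate matches, so L is known only when adapter follows.

Two strands offer 2G positions, each matching k random bases with probability 1/4^k. That gives 2G/4^k false hits and suggests stopping around 14 to 16 nt.

Each read represents one end, so n equal placements receive 1/n apiece. Tabulate these by strand and insert length, since summing would hide which loci give short products and which give long ones.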